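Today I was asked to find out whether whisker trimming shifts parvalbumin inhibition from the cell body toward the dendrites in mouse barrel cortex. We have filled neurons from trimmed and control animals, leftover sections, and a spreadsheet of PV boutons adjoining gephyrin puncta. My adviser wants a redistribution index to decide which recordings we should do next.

Each row in this spreadsheet arose because a bouton had enough gephyrin beside it to cross a threshold. That filter drops about one dendritic PV synapse in ten, but something like two or three in ten on the soma. My index would start out tilted toward dendrites. If trimming alters the scaffold, I could even see redistribution with every synapse still in place.

I therefore need new counts from the leftover sections. I'll accept synapsin-positive PV boutons apposed to GABA-A α1 on the filled neuron, keeping gephyrin only as an annotation.

Next I need detection rates for soma and dendrites in both groups, from synapses identified without the receptor stain, preferably ultrastructurally. Each corrected count is (confirmed contacts − chance contacts)/detection rate, with chance estimated by displacing the receptor image. Only then will I calculate the index.

The gephyrin estimates are thinly supported, and I don't know how complete α1 labeling is, especially after trimming. If subunit composition changes, I'll try γ2. Should total and confirmed contacts tell different stories, I'll investigate marker coverage before recommending recordings.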